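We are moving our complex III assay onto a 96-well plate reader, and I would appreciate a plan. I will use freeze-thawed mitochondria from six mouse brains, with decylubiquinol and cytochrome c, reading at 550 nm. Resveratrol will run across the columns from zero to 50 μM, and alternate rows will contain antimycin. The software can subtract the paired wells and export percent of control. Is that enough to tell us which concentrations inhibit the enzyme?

That export could have you calling the top dose inhibitory without having shown it. In these mitochondria, 50 μM resveratrol lowers the calculated activity, apparently because the antimycin wells speed up while the total rate does not fall. A plate reader performs the same subtraction as a cuvette assay, and pairing wells by dose still hides which rate moved.

1. Export the unsubtracted slopes. Convert them to absolute rates per milligram of protein, allowing for the path length in the wells.

2. Run vehicle and 50 μM first, each with and without antimycin, then complete the series. Keep the solvent concentration constant.

3. Average replicate wells within each preparation. Call the rate without antimycin T and the rate with it B, and calculate S = T − B.

4. Take each change from that preparation's vehicle, with confidence intervals across the six preparations. Use ΔS = ΔT − ΔB to apportion any loss.

5. Plot T, B and S side by side at every dose on the same scale. This matters most, because it shows what the percentages conceal.

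6. Wherever B rises and S shrinks, run wells without mitochondria, containing resveratrol with cytochrome c alone, quinol alone and both. Read quinol oxidation in the ultraviolet, using a suitable plate or cuvette. A positive result shows a side reaction but leaves room for real inhibition. A negative one leaves room for a bypass that needs mitochondrial material.

7. For those doses, seek independent evidence. Oxygen consumption is worth trying first, though an electron bypass could affect it too.

Then word the result dose by dose. Where B is unchanged or both rates rise equally, use S as usual, and count a falling T over a steady B as support for inhibition. Where B rises as S falls, report exactly that, and hold the verdict on inhibition until the independent evidence is in.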